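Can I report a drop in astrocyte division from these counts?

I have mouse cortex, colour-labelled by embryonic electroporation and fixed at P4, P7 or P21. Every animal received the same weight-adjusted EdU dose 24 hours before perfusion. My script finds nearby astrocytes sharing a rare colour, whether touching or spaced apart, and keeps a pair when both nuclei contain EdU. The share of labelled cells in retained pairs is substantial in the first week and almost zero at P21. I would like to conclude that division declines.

Yes, that conclusion follows from your measurement.

Pair counts become misleading when closeness is the only evidence that two cells were born recently. In maturing mouse cortex, sister astrocytes separate less and some apparently remain together, so around a fifth of labelled cells can be in touching pairs even after division has nearly stopped.

Your script requires EdU in both nuclei, and you gave it a day before perfusion. That ties the pairs to DNA replication within the final day. Sisters that have been sitting together since the first week would be unlabelled at P21 and would never enter your count. You also retain sisters that have moved apart, so early dispersal does not hide them.

Go ahead with the ordinary analysis. Calculate 100 × cells in EdU-positive sister pairs / labelled astrocytes scored for each animal, sample equivalent cortical depths, and compare ages with the mouse as the replicate. Plot individual values with confidence intervals, state the 24-hour interval, and present the result as a decline in recent division.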